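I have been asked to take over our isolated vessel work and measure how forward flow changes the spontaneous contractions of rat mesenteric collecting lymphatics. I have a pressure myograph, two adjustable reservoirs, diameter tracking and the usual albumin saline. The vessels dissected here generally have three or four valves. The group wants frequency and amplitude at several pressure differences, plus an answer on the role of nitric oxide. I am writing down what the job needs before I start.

Healthy segments with three or four valves rarely show flow inhibition in ordinary albumin saline at gradients up to 4 cmH₂O. Simply mounting our usual vessels would probably give me unchanged traces. Flow is Q = ΔP/(pipette resistance + vessel resistance), and wall shear is 32μQ/(πD³), with viscosity μ and internal diameter D. Extra length therefore lowers shear, probably too far to release much nitric oxide.

My biggest decision is the preparation. Wherever length is unimportant, I will use two-valve segments, most of which respond, with frequency roughly halving. For long ones, I will add 1 mM L-arginine to the 0.5% albumin saline in the tubing, pipettes and lumen. Frequency and amplitude should then usually fall, and I will report this as an enhanced response.

I need resistance-matched pipettes with tips near 100 µm outer diameter. I will equilibrate for 45–60 minutes at 3 cmH₂O and 37°C, and superfuse with albumin-free saline while recording. Inlet/outlet pressures will be 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Back at 3/3, I will allow up to ten minutes for recovery and require at least 75% of baseline amplitude.

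Blockade belongs in separate, unsupplemented vessels, because arginine often overcomes 100 µM L-NAME. I will test two-valve segments before and after 20–30 minutes with that concentration in the bath. Going to 1 mM L-NAME is no solution, since it progressively weakens contractions even without flow.

If flow does nothing, I will apply 1–10 µM acetylcholine without L-NAME, expecting frequency to drop by about a third, and then try flow in a short segment. If both work, I should suspect inadequate shear rather than damage.

The evidence is thin and the shear explanation is inferred, so I will pilot whether wider pipettes or larger gradients make arginine unnecessary. I cannot assume any of this holds for thoracic duct or mouse vessels.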